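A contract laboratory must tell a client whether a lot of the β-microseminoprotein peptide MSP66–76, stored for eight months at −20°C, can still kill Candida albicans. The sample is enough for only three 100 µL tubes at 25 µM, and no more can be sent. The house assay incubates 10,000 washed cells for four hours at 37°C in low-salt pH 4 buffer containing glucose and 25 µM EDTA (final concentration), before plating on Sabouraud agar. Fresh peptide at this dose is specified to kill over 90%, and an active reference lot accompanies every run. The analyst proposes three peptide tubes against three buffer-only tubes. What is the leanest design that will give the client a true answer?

A plate-count killing assay gives a trustworthy answer when the buffer permits activity, untreated cells survive, and a known active sample shows that the run worked. Your house assay has a specification for this very peptide at this dose, so the main thing to check is whether testing stored material changes any of that.

Killing by β-microseminoprotein is favoured by acid and low salt and is inhibited by calcium, so the buffer is suitable. EDTA deserves a thought because metal chelation can inhibit Candida. However, 25 µM is low, chelation is weaker at pH 4, and plating onto Sabouraud agar restores nutrients. Your buffer-only tubes contain the same EDTA, so any loss caused by it or by four hours in acid is already in the denominator. An EDTA-free arm would spend scarce sample on a mechanistic question the client has not asked.

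A failed run could falsely condemn the lot, which would be serious with nothing left to retest. The reference lot that accompanies every run already exposes that failure and uses none of the client's material. Counting is also comfortable, since 90% killing of 10,000 cells leaves 1,000, and plating a tenth gives about 100 colonies.

Splitting the sample into a dilution series might reveal partial loss of potency, but the specification applies at 25 µM. Dropping a tube would save almost nothing and make a single pipetting error harder to recognise.

Run the analyst's three peptide tubes against three buffer-only tubes, with the usual reference lot and the assay unchanged. With the reference passing, report the lot as still meeting specification if it kills over 90% relative to buffer, and otherwise report the measured killing as below specification. I am confident this answers your client's question.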